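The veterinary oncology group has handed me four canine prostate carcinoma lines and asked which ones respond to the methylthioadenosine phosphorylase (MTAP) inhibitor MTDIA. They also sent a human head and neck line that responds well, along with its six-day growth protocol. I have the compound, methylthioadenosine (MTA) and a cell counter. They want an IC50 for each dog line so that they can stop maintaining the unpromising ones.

The natural first move is to run the six-day protocol and trust it if the human line responds. But that control would only tell me that the reagents work. A slow line can look untouched on day 6 and have a nanomolar IC50 by day 12, possibly because it initially makes more MTAP and buffers the buildup of MTA. I could end up discarding sensitive lines, so I will book at least 12 days.

First I will confirm that each line has MTAP, since a deleted line has no target. Then I will set up a wide MTDIA series, starting near 1 nM, at 0, 10 and 20 µM MTA, each with its own inhibitor-free control. The supplement matters because the cells' own MTA escapes into the medium, and even a twofold change in it can move the IC50 by orders of magnitude.

Every 48 hours I will replace the medium, drug and MTA. On days 4, 8 and 12, I will count viable cells in a small aliquot and move the rest into larger vessels so that the controls never run out of room.

I will correct each count for cells removed earlier and divide it by the corrected count of the matching MTA-only control. The dose giving 0.5 is the absolute IC50. If it is still falling on day 12, I will keep going, and I will repeat any inconsistent readings. A day-4 MTAP blot might hint at compensation, but that link is only correlative and will not shorten the job.

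Each IC50 will go back with its day and MTA concentration. Early flat curves will be marked unresolved, and only a line that stays flat throughout can be dropped or used as a negative comparator. Evidence for this timing is thin and comes from human prostate cells, so my own curves must establish it for dogs.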